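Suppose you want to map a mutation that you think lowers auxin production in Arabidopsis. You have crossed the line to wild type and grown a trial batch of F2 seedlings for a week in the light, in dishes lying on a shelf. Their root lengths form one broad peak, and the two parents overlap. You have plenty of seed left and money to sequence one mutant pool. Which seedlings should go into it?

Pooling the shortest roots would mix genotypes, because flat, lit plates can hide weak auxin deficiency. Resow and keep the plates vertical for three days in darkness, then four in continuous light. Under this treatment, even the mild mutant wei8 shows badly impaired gravitropism and degenerating meristems. Include it and both parents. If wei8 and your mutant parent separate clearly from wild type, pool F2 seedlings with wandering roots and degenerated tips. The evidence rests mainly on one mutant, so first check what fraction of each parent's seedlings shows those defects.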